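Seeing impulses crawl unevenly across a sheet of stem-cell-derived heart muscle, a hasty reader might diagnose disease. Yet unpurified cells tend to behave this way simply from being replated after about three weeks of differentiation, even with time to recover. Nobody knows why. The state in which cells are transferred can govern their performance long afterwards.

**Exercise**

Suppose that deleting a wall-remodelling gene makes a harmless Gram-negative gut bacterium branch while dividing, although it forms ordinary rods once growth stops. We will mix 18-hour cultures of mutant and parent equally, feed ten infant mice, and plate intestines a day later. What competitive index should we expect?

**Solution**

Dosing is the transfer here, and culture age matches replating day. The heart cells cannot tell us which age does better, but this mutant will enter at its most normal. Its index may well be near one, inviting the verdict that the gene hardly matters.

Stationary inocula can shrink a shape mutant's deficit from about fiftyfold to under twofold, possibly because cells meet bile before resuming growth. The evidence is narrow, so the size here needs measuring. Add a group with both strains in exponential phase, confirm branching in that inoculum, and match doses by colony counts. Calculate each index against its own plated input, and compare log indices between groups before judging the gene.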